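Dear Tomas,

Count the hair bundles on cultured inner-ear tissue in a hurry, and you will take each for a living cell. After cisplatin, though, some bundles remain where the cell body has vanished. Survival comes out a little too high unless you stain for the bodies as well.

Likewise, freshly tagged protein in a nerve fibre looks locally made. Some signal can come from the distant cell body, possibly through rapid transport, so investigators confine the tag to the fibre. In each case, what you see can owe its presence to another time or place. That bears on your choice.

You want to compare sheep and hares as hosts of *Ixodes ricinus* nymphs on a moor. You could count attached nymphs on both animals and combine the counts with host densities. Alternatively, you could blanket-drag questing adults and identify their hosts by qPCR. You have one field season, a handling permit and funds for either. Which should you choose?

The DNA in an adult resembles the bundle: it stands for something no longer there to inspect. It also resembles the axonal protein in having two possible origins. Whichever animal feeds more of the larvae could receive undeserved credit for nymphs. You have no second stain to reveal the age of a meal, and no way to confine DNA to one stage.

Take the first route, where you see host and stage together. In this tick, DNA from the larval host can come through both molts, and in laboratory-fed adults it can be as common a finding as the nymphal host's. A solitary hare signal could therefore be either meal, while hare plus sheep could be both. If you test adults later, leave the stage unassigned, whatever the signal strength. Results elsewhere are mixed, so check their host shares against your direct counts and against questing nymphs, which reveal larval hosts.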